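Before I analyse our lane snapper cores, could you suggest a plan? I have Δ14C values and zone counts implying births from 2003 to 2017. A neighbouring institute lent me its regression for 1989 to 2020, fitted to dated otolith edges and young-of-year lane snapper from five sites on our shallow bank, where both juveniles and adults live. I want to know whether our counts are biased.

The institute built its line from known-age otoliths from your own bank. Borrowing causes trouble when a reference, often a coral, reads higher or lower than local fish, but this one records those fish directly. Use it as supplied.

Date each core as capture year minus count, plus the spawning fraction of the year, plus half the period sampled. Sum the squared residuals, then repeat with ages moved one, two and three years in both directions. A minimum at zero supports the counts, though nearly tied neighbours leave a year's uncertainty.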